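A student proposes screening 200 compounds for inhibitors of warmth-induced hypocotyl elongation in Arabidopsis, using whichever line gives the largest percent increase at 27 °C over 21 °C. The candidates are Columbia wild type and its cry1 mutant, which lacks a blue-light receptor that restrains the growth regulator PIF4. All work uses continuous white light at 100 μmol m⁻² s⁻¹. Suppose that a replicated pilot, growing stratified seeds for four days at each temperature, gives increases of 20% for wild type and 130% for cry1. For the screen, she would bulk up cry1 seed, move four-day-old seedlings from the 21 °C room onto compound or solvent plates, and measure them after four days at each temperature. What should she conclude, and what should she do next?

Let's start with what she will actually record, which is final hypocotyl length at 27 °C relative to that at 21 °C. In the pilot, all of that length was made at the assigned temperature, from germination onward. In the screen, it will be whatever grew during four cool days, plus whatever grows during days five to eight. So could the first ratio be large and the second small?

Faster germination in the warmth might have inflated the pilot. But the seeds were stratified, and wild type gained only 20%, so a general head start hardly explains 130%. A tiny denominator isn't convincing either, since cry1 is normally taller than wild type in white light. You might also worry that a mutant would give irrelevant hits, but releasing PIF4 should amplify the very pathway she wants to inhibit. I believe the pilot for the conditions it tested.

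The timing is harder to dismiss. From what is generally known about Arabidopsis, the hypocotyl grows mainly by expanding a fixed set of cells, and their capacity to respond changes with age. Her pilot ends exactly when her treatment would begin. By then cry1, with its weak light restraint, may have used much of its capacity to elongate. Its strong warmth response could belong mostly to early seedling development, while established wild-type seedlings, with open cotyledons supplying auxin, might respond better than they did before.

Even with unchanged sensitivity, the earlier growth dilutes the signal. If a seedling is 4 mm at transfer and adds 1 mm in the cool or 2.3 mm in the warmth, a 130% growth response becomes a 26% difference in final length. Those numbers are only illustrative, but no compound can inhibit growth that has already happened.

I think a smaller window is likely, while a reversed ranking is only a possibility. Before bulking seed, she should run both lines through the exact transfer schedule on solvent plates, photographing them at transfer so she can measure new growth. Whichever line separates the temperatures more cleanly in that run gets the 200 compounds.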